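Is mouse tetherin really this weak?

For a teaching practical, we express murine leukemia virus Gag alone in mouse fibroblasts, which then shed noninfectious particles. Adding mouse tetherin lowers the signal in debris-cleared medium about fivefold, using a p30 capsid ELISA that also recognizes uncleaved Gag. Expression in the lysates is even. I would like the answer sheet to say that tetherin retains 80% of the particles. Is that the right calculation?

Your data cannot give that percentage. Write "fivefold less supernatant antigen, with a particle reduction probably at least as large." Gag outside particles also registers, and it may be most of what remains once tetherin acts. The particle difference could be several times greater.

Results vary between labs, so check your fibroblasts. Keep an unspun portion, then centrifuge matched volumes for three hours at 23,000 g. Verify that the pellet and liquid together contain the starting antigen. Have students divide control pellet antigen by tetherin pellet antigen, correcting for lysate Gag.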